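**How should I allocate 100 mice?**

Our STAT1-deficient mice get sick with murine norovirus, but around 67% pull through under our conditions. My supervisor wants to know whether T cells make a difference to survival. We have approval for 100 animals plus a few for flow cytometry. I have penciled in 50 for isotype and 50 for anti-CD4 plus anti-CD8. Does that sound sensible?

Split them into four simultaneous groups of 25: isotype, anti-CD4 only, anti-CD8 only, and both. A subset left on its own can be harmful, so each single depletion might reduce survival while the combination resembles control. Your two-group layout would then wrongly suggest that T cells are irrelevant.

With log-rank tests against isotype at 0.05/3, you have roughly 80% power for survival falling to 20%. Catching a fall to 40% would take 70–80 per group, so read the confidence intervals before calling anything negative. Test the combination against each single treatment too, correcting for those comparisons.

Use your flow animals to verify depletion in affected tissue and preservation of the other subset. Keep the antibodies going, weigh everyone daily, and measure tissue virus in survivors at about three weeks. Lingering weight loss or virus deserves follow-up even with unchanged survival.

Don't count on seeing the reversal, though. It comes from a single immunodeficient model, and several others don't show it. Comparing those three readouts across your groups will tell you how yours behaves.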